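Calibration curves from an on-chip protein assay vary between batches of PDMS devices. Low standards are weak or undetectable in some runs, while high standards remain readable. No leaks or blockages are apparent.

The likeliest cause is protein adsorbing to the PDMS and tubing. The walls take up a limited amount, which can be most of a low standard but little of a high one, and that capacity varies with curing and time since plasma treatment.

Block with 1% BSA for 30 to 60 minutes, after immobilising any capture antibody. Prepare standards fresh in low-bind tubes, with 0.1% BSA and 0.05% Tween 20 in both standards and samples. If you measure total protein, omit those and pretreat native PDMS with 1% Pluronic F-127, then rinse. Keep the mixing ratio, cure and delay after plasma constant.

To confirm, pass a low standard through blocked and unblocked devices from a poor batch, without capture reagent, and compare the effluents with the input in a plate assay. Better recovery after blocking indicates adsorption, while a weak input points to the standards themselves.

If losses persist, try coating with the phosphorylcholine polymer Lipidure-CM5206 at 0.5 wt% in 1:9 (v/v) ethanol/chloroform. From ethanol alone it may barely block, probably because anchoring needs the PDMS to swell. Use a fume hood, avoid capture surfaces, dry fully and recheck recovery.

If recovery is good in both blocked and unblocked devices, suspect uneven capture coating, if you use one, and compare batches with a labelled antibody. Coating at a fixed time after activation usually helps. Otherwise, fill the channels with dye to check for differences in height or optical background, and use one mould and fixed acquisition settings.

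Until batches agree, calibrate each separately and require a low control to read clearly above the blank before running samples.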